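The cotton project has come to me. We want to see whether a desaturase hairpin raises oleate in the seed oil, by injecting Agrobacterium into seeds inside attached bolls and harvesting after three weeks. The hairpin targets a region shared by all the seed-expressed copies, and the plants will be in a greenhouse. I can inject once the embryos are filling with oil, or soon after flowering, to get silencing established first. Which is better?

Compensation by another gene copy is the familiar worry in cotton, but the shared target covers that.

I keep coming back to the long wait between damaging a developing organ and collecting it. A head start is worthless if the plant abandons the organ meanwhile, and the youngest ones may be most at risk, perhaps because they are still building tissue by division. Here the early bolls might drop or their seeds shrivel, costing me a flowering cycle and telling me nothing about the hairpin.

Castor gives me reason to suspect this. Its seeds nearly all abort within 20 days if injected 20–30 days after pollination. Its endosperm is best injected at around 40 days, during the fastest oil synthesis, and a weak suspension and a pressure-relief hole still leave 50–60% losses.

Those dates aren't cotton's, so I'll provisionally choose the filling stage and locate it by dissection. I'll run a small trial at three ages, including the early one, and score living, silenced seeds only at three weeks. Until I have those counts, I'll tag at least two and a half times as many bolls as I need.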